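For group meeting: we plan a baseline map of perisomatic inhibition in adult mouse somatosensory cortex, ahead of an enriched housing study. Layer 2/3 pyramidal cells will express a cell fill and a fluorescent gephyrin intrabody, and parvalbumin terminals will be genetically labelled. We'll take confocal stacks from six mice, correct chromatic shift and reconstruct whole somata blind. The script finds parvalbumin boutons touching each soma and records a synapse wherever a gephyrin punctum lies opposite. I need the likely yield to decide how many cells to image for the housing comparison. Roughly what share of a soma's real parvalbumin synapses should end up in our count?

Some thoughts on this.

The count requires a labelled bouton, a contact and a visible gephyrin punctum, so the yield depends on how often a real synapse supplies all three. Chromatic correction handles misregistration, and blinding handles observer bias. Confocal resolution will merge some neighbours and lose some contacts at the top and bottom of the soma, but good stacks should keep that loss moderate. Genetic labelling of parvalbumin cells should be fairly complete in adults.

The intrabody is less likely than overexpressed gephyrin to create clusters, although the usual self-regulating version accumulates in the nucleus, where its glow could obscure faint somatic puncta. More fundamentally, requiring that marker changes the definition of a synapse to one with enough gephyrin to see.

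Is that safe for these particular synapses? Parvalbumin inputs are rich in alpha1-containing GABA-A receptors, which can cluster without gephyrin, and perisomatic sites have other organisers, including the dystrophin and dystroglycan complex. I would therefore expect a substantial minority of working synapses to have little or no detectable gephyrin, although findings on this are mixed across labs. The script would reject them as incidental touches, and imaging more cells would not reduce that bias. Enrichment could also change gephyrin content, moving synapses across the threshold without changing their number.

My planning figure is about 60%, with a plausible range of 50 to 75%. I am fairly confident of a substantial undercount, but the percentage is a judgement. I would size the housing study from the variation between mice in the baseline data, since animals are the replicates. I would also retain all bouton contacts as a separate count, and stain a subset for a receptor subunit such as alpha1 or gamma2 to estimate how many of the rejected contacts are real synapses.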